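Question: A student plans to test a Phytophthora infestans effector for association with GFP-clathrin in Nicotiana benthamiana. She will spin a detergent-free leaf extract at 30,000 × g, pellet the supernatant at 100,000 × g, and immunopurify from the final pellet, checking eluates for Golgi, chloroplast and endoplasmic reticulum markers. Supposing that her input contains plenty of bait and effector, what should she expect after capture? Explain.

Model answer: Contamination by other organelles is the familiar objection, but her marker blots would expose it.

More important is that only part of the sample reaches the assay. If the portion removed differs from the portion kept, even flawless measurement misrepresents the whole. Trimming the sparsely populated edge from a retina, for instance, lowers its total cell count while raising its apparent density.

Her first spin trims away the larger compartments. Her input bands offer little reassurance, because proteins that sediment together need not share a vesicle, and the effector might be in the pathogen's own. She should expect bait with little or no effector, and might wrongly reject an association.

Which fraction works has to be learned by experiment. In this pairing, limited qualitative evidence favours the 30,000 × g pellet, probably because plant vesicles still carry clathrin on reaching the early endosome. She should immunopurify primarily from that pellet, resuspended without detergent. To confirm the choice for her effector, she should capture the faster pellet separately and compare eluates from equal tissue, both as total effector and relative to captured bait.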